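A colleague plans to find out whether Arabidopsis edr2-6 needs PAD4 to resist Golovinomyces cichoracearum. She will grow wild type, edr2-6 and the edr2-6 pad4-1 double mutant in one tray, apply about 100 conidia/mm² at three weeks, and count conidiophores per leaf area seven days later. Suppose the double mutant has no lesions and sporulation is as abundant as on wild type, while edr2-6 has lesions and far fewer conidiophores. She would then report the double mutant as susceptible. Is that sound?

A mutant that forms lesions days after powdery mildew infection can look susceptible in one assay and resistant in another. At about 1 conidium/mm², colonies on edr2-6 resemble those on wild type through day five. A week after heavy inoculation, however, the mutant carries roughly one fifth as many conidiophores per leaf area. A susceptible verdict therefore deserves a second look when it comes from a sparse, early test of a plant with late lesions.

Her verdict would come from a heavy dose scored on day seven, with edr2-6 showing its resistance in the same tray. That control demonstrates that the experiment can detect the very resistance she is asking about. Abundant sporulation on the double mutant can be taken at face value, and she can proceed as planned.

1. Inoculate all three genotypes together, so that they share the same spores and conditions. Place agar-coated coverslips among the plants to confirm the density.

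2. On day seven, note which plants have lesions, harvest leaves and stain them with trypan blue.

3. Count mature conidiophores in five random fields of 0.16 mm² on each of ten or more leaves per genotype. Include necrotic and empty fields, because leaving them out biases the result.

4. Divide each leaf's total by the 0.8 mm² examined. Area is the right unit because colonies overlap at this dose.

5. Divide each mutant's mean by the wild-type mean. In the outcome she describes, edr2-6 would fall well below one and the double mutant would sit near one.

No additional dose or scoring day is needed. With that outcome, she should report that the double mutant is susceptible and that pad4-1 abolishes the resistance of edr2-6.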